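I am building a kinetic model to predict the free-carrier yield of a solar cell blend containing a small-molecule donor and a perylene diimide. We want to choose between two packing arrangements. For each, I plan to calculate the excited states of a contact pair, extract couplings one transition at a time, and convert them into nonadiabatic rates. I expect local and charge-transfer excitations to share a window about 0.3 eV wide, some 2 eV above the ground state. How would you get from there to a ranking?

Calculate the recombination couplings by both two-state and multistate fragment charge difference (FCD) before ranking anything. With excited states this congested, some two-state values can be tens of times larger, despite the wide gap, which means a thousandfold or more in the rate. Mixing with omitted neighbors might raise the two-state values, or the multistate treatment might suppress its own. Separation couplings can look much steadier in the same complex. The picture is not consistent from lab to lab, so test each packing directly.

1. From one excited-state calculation, collect the energies and the full donor-minus-acceptor charge matrix, Δq. Include the ground state and all low-lying local and charge-transfer states.

2. For each transition, calculate the two-state coupling, V = |(E₂ − E₁)Δq₁₂|/√[(Δq₁₁ − Δq₂₂)² + 4Δq₁₂²].

3. Diagonalize the full charge matrix. Assign eigenvectors with eigenvalues near zero to a neutral block, and those near +2 or −2 to the corresponding charge-transfer blocks.

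4. Transform the diagonal matrix of state energies into that basis, and rediagonalize inside each block. The elements connecting blocks are the multistate couplings. Those linking charge-transfer states to the lowest neutral state govern recombination.

5. Add a few higher states from the same calculation and repeat steps 3 and 4. Compare every recombination channel, including those with nearly pure charge-transfer character.

6. Run your kinetic model with all three sets of couplings. In the simplest case, the fraction of pairs that become free carriers is k(escape)/[k(escape) + k(recombination)], so a thousandfold rate change can turn near-complete escape into near-complete loss.

If the same packing wins each time, choose it. If the order changes, use the multistate ranking as a working hypothesis, report how it depends on the scheme and state count, and take both arrangements forward to experiment.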